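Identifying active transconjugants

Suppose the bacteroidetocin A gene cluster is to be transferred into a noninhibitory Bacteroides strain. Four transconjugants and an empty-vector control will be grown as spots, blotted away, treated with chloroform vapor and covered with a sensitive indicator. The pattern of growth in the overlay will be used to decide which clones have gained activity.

Bacteroidetocin A producers often inhibit blotted, overlaid plates in streaks and patches, sometimes far from where they grew. On a shared plate, an active clone can thus look negative while the empty-vector control looks positive.

Judge no clone from such a patch. Test each alone on duplicate plates, including the empty-vector strain, and process a producer-free plate identically. If that plate has gaps, correct the technique. If it and the empty-vector lawns are intact, accept clones that repeatedly give clearing of any shape, and plate them separately thereafter.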